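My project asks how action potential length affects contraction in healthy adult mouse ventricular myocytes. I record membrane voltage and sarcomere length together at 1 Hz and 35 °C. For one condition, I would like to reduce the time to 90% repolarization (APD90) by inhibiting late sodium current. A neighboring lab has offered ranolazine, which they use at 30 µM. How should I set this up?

Use 10 µM eleclazine for that condition. This more selective inhibitor shortens APD90 even in normal mouse myocytes, suggesting that their small late sodium current slows repolarization. The borrowed ranolazine would probably give you a longer action potential. At 30 µM it suppresses the intended current, but effects on other currents presumably outweigh that, even though its known off-target IKr hardly operates in mice. Support for these effects is still modest, so verify shortening against each cell's baseline and against vehicle recordings of equal duration before interpreting contraction.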